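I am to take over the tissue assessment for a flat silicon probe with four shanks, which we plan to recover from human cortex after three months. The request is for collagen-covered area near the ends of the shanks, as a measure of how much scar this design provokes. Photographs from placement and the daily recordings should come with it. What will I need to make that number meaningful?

I need evidence of where the collagen came from. Utah arrays can leave human cortex with native pia on their tips, and these shanks cross the same membrane. An area measurement would lump that tissue together with scar.

Comparing vessels is my best starting point, though its reliability on flat probes has yet to be shown. I'll keep the probe unwashed and take side and tip-on second-harmonic views, using 920 nm light, detection near 460 nm and tiles overlapping by 10%. Then I'll draw the vessels and align them and the shank positions with the photograph from before placement.

Narrow shanks may carry only scraps of tissue, and one short vessel could fit almost anywhere. My check will be whether a distinctive branching pattern fits only at the insertion site. For contacts under a match, I'll follow spike amplitudes to the last day, since large spikes would make failed entry unlikely.

I'll report total collagen area, identify matched portions as containing pia with or without scar, and mark the remainder as undetermined in origin.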